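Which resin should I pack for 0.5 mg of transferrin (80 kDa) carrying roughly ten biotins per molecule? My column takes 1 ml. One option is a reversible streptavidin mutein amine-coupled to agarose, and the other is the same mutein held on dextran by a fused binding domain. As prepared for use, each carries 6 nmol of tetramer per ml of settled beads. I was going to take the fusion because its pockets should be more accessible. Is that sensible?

A resin's capacity is the number of ligands in the bed multiplied by the number of targets each one binds. Choosing on accessibility goes wrong when the fusion saturates its beads at a much lower molar density than chemical coupling reaches. In that case an amine-coupled resin can hold about twice as much per millilitre despite its damaged sites.

Your resins both carry 6 nmol/ml, so there is no density penalty. Go ahead with the fusion and size the load in the ordinary way.

1. Start from your constraint, which is a 1 ml bed that must hold 0.5 mg.

2. Use the densities as given. They are already in moles of assembled tetramer, so the fusion's extra mass is not inflating its figure.

3. Estimate mg/ml as density × usable sites × efficiency × target kDa ÷ 1,000. Transferrin is bulky, so allow two sites per tetramer. With a starting efficiency of 0.75, the fusion gives 6 × 2 × 0.75 × 80 ÷ 1,000, or 0.72 mg/ml. With 0.5 for amine coupling, the agarose gives 0.48 mg/ml.

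4. Make no further deduction for partial saturation, because your figure describes the beads as you will use them.

5. Multiply by the bed volume and take 80%. The working load is about 0.58 mg on the fusion and 0.38 mg on the agarose, so your sample should fit on the fusion.

6. Confirm this by overloading one column with 30 minutes of contact. Input minus flow-through and washes gives the amount bound, and the eluate tells you how much comes back. The efficiencies are only thinly supported starting values, so let your measurement replace them.

Fusion resins of this kind can hold singly biotinylated proteins too weakly, but with about ten biotins yours should be well suited.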